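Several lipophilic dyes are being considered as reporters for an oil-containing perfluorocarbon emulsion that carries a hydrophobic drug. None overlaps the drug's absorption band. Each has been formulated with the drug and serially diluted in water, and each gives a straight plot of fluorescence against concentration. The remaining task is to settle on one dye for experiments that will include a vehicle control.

Choose the dye that is equally bright in matched drug-loaded and drug-free emulsions, and if the drug is curcumin, try DiR before DiD.

To see why, let k be the signal of neat drug-free emulsion above blank, and let d be the fraction remaining after dilution. The control reads blank + kd. In loaded droplets, drug and dye are confined to a small oil volume, where the drug may multiply brightness by a factor q without any spectral overlap. That sample reads blank + qkd.

Adding water separates droplets from each other while leaving their contents largely unchanged, so q can persist at every d. Both plots are then straight whatever q is, and the loaded series alone reveals only the product qk. Isolating q requires the control:

q = (loaded − blank)/(drug-free − blank).

For k to cancel, oil, cosolvent, processing and gain must match. Accept a dye when q is 1 within the spread of independent batches. Curcumin should put DiD's line below its control and leave DiR's nearly superimposed, although this expectation rests on few formulations and needs checking in yours.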